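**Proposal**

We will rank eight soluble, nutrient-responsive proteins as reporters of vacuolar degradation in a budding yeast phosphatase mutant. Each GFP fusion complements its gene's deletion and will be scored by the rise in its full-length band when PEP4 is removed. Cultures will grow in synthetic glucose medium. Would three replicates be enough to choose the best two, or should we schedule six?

**Review**

Many reviewers would ask whether the tags spoil function, but complementation covers that. My concern is that the score equates everything a deletion does with one of its effects. Where functions depend on common machinery, they fail together, and the one being studied looks too important. HIV integrase mutations used to remove RNA binding also remove binding to a host protein, so their defects cannot be assigned to RNA alone.

Here, losing vacuolar proteolysis may also change the nutrient signals that destabilize your candidates. Your top reporter might never visit the vacuole, and six replicates would only make that mistake more precise.

Although its mechanism is unproven, nearly complete rescue by PEP4 deletion can occur with the protein still cytoplasmic. Start with three independent cultures and spend the remaining effort on validation. Locate each rescued fusion against CMAC staining, and compare mobility with and without phosphatase treatment to detect altered phosphorylation. In Pep4-positive cells, look for luminal fluorescence and measure free GFP / (free GFP + full-length fusion). Rank only candidates for which deleting PEP4 lowers that fraction and causes vacuolar accumulation.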